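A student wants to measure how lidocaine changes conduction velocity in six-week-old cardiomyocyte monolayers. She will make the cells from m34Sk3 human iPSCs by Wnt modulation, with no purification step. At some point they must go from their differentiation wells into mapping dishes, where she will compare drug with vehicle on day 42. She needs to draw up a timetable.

What would most people try first? They would mature the cells, then replate around day 32.

Why would that mislead her? These cultures, replated on day 21 or later, form clusters and conduct slowly and unevenly even after ten days of recovery. She could mistake that for lidocaine's action. Cultures replated by day 18, or left undissociated, conduct uniformly.

Which timetable should she choose? She should replate both groups on day 15, keep undissociated controls of the same age, and leave the sheets in their mapping dishes until dosing on day 42.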